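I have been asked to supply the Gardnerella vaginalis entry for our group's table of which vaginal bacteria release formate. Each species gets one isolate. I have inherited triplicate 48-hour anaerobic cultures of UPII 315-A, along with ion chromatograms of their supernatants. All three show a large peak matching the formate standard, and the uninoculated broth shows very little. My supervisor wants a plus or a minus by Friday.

Could this isolate misrepresent its species? That would worry me with the type strain, ATCC 14018, which has a premature stop codon in its pyruvate formate-lyase gene and secretes no detectable formate. It would hide a product that other Gardnerella release and another vaginal anaerobe can eat. A working pathway therefore matters before type status does.

But I have UPII 315-A, a known producer, and these very cultures show secretion. I will subtract the broth blank as usual, enter a plus and put the strain name beside it.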